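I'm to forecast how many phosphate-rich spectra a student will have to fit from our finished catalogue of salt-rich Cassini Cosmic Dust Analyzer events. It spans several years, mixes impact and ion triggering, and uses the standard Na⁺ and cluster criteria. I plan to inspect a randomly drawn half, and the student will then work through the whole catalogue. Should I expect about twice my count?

Detector ageing is the obvious worry, but a random draw samples early and late years alike.

What catches my eye is that these entries survived a fixed screen, and screens can shed real but atypical cases. Purity cutoffs do that to root DNA extracts that would amplify perfectly well. Here, spectra triggered by Na⁺ lack its line, and phosphate grains, having no chloride or carbonate clusters to fall back on, apparently miss the class. For their true share I'd compare impact-triggered spectra only, or probably come out nearly threefold low.

But that loss can mislead me only if my answer concerns grains beyond the catalogue. The student will fit only what's inside it. Any rejected spectrum is absent from both my sample and the workload.

I'll sample across both trigger modes, double my count, and allow the usual wide sampling margin for small numbers.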